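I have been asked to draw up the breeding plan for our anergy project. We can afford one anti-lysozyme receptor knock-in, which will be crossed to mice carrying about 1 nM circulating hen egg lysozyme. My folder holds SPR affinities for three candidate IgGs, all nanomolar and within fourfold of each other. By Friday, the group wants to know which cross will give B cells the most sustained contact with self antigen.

Ordinarily I would calculate occupancy as C/(C + KD), but soluble affinities can put membrane receptors in the wrong order, even for a monomer at equal expression. The whole cross would inherit that error.

I will first express all three on B cells, gate on matched surface immunoglobulin, and titrate lysozyme with identically timed washes. Background-corrected signal at 1 nM, divided by that at saturation, will decide the knock-in. A chase with excess unlabeled lysozyme will supply supporting half-lives. Evidence for such reversals is thin, so my cells may confirm SPR. If they disagree, I follow the cells.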